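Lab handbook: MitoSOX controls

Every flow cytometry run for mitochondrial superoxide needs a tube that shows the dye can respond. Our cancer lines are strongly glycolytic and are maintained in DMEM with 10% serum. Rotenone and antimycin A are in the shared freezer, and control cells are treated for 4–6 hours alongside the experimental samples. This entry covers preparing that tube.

1. Rinse twice with warm PBS, because glucose can keep the signal near baseline even at high inhibitor doses.
2. Add 0.5 µM rotenone and 100 µM antimycin A in **glucose-free DMEM** with glutamine, cystine and dialyzed serum. Inhibition and withdrawal together can give a large rise that neither gives alone.
3. After 4–6 hours, stain glucose-free with 5 µM MitoSOX for 30 minutes and wash. Gate live cells, since starvation can kill.
4. For each new line, compare vehicle and inhibitors with and without glucose, because results between labs are mixed.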